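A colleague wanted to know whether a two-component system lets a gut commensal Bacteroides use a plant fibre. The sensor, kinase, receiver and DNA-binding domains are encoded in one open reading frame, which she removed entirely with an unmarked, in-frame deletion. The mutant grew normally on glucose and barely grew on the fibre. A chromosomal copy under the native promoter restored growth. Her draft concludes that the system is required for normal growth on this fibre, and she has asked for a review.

Her design supports that conclusion, and she needs no further deletion strain.

Claims like this deserve a second look when the kinase and regulator are separate proteins and have been removed only one at a time. The surviving protein might then create the defect, for instance by exchanging phosphate with another pathway. Complementation cannot rule that out, since it also gives the survivor its partner back. In that situation, the claim has to wait for a mutant lacking both.

Here, the kinase and regulator are parts of the same polypeptide, and she deleted its whole coding sequence. There is no surviving half to misbehave. Her mutant already shows what the cell does without the system, so the standard checks for a complemented knockout are enough.

1. Confirm by sequencing that the deletion has the intended junction and that the complementing copy is intact.
2. Use wild type and mutant carrying the empty integration vector as controls, and check that the restored gene is expressed near its native level.
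3. Grow independent cultures of all three strains side by side, on the fibre and on glucose. The glucose cultures show whether the mutant has a general growth problem.
4. Compare the mutant with the wild type, and the complemented strain with both. Report the differences in growth rate or yield with confidence intervals. To describe the rescue as complete, show that the interval excludes a meaningful shortfall from the wild type.
5. State the medium and growth conditions with the conclusion, since the experiment speaks only for those.

Provided these routine checks hold, her sentence can stay as written. Removing the system impairs growth on the fibre, and restoring it repairs the defect.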